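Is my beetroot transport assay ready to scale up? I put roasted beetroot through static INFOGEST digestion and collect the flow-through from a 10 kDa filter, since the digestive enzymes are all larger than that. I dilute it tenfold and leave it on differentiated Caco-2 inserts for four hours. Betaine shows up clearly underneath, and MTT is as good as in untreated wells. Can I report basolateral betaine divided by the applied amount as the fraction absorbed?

That fraction could overstate absorption by counting betaine that leaked through a damaged barrier. MTT measures metabolic activity and does not show whether junctions are sealed. At 1:10, a 10 kDa filtrate can cause a steep fall in transepithelial electrical resistance (TEER) in cells that look healthy by MTT.

Switch to 3 kDa, which generally preserves the barrier at that dilution. It may hold back small bile micelles or active enzyme fragments, but that explanation is untested.

1. Run water through the digestion and every later step beside your beetroot.
2. Centrifuge the finished digests for 10 minutes at 4,500 × g and 4°C.
3. Load the supernatants onto 3 kDa units and spin for 60 minutes at 4,000 × g and 4°C.
4. Put the flow-through through a 0.22 µm filter and hold it at −80°C.
5. Quantify betaine before and after ultrafiltration. Free small molecules should pass, but larger peptides and compounds bound to proteins or micelles may be lost.
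6. Make a 1:10 dilution in DMEM without serum or phenol red. Wash the inserts, read TEER, dose them, and read it again at four hours. Include inserts given only medium.
7. Calculate normalized TEER as 100 × (treated after / treated before) / (control after / control before). Accept the condition only if this and viability each reach 80% of control.

If the water digest fails, suspect leftover digestive fluid components. If only beetroot fails, suspect something it releases. Dilute further either way, and do not try 1:5 without a separate test. Relying on hard centrifugation or snap-freezing alone would need about 1:40, costing you signal.

These dilutions rest on limited evidence, and other groups have had mixed outcomes. Confirm them on a few of your own inserts before scaling up.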